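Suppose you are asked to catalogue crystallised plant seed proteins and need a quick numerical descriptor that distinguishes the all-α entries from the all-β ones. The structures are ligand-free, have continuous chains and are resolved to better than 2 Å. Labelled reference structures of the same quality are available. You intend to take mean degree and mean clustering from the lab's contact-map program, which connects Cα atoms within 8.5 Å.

1. Rebuild the reference networks at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, because cutoffs of 7.0–8.5 Å make the classes overlap even though the descriptors can distinguish them.
2. Keep the fine spacing. Separation appears near 5.5 Å and disappears by 5.0 Å, so coarse steps can miss it.
3. Score a logistic regression on both averages using held-out families, so that close relatives don't inflate accuracy.
4. If the successful range is very tight, test links restricted to chemical interactions, which tolerate more variation. Otherwise, catalogue at the best cutoff and note its working range.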